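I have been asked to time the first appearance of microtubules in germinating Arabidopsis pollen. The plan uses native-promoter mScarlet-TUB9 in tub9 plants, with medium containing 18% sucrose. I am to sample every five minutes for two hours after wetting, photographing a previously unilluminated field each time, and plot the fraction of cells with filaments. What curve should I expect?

Bleaching is the obvious hazard in a time course, but each field is exposed only once. What bothers me more is that I am dating a structure by when a tagged ingredient becomes visible in it. That records the moment when assembled label overtakes the background, which could be long after assembly begins.

For mScarlet-TUB9, that moment may come only with the tube. Tagged tubulins can remain diffuse in Arabidopsis grains even with their own promoter and mutant background, although this one does mark tubes. Perhaps it incorporates poorly, or perhaps too much stays soluble. Either way, I would expect a curve that tracks germination, and I would report an onset much too late. Other laboratories have had mixed results, so I will fix some early samples and see whether anti-β-tubulin finds filaments that mScarlet misses.

For the timing itself I need a marker that works in grains. EB1 fusions also tend to fail, so I will use LAT52 to express the MAP4 microtubule-binding domain with mCherry at its N-terminus. I want a moderately bright homozygous line that labels both grains and tubes, without excess bundling relative to stained wild type. Germination, growth and fertility should be normal, and I will confirm all three. Since faint filaments should appear within one to two minutes, I will start recording dry grains in a humid dish and add the medium with the camera running.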